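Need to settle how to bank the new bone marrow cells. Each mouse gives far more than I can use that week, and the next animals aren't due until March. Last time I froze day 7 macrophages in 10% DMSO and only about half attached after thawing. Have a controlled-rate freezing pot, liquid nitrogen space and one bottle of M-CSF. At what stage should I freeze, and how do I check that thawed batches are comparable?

Freeze fresh marrow on day 0 and differentiate after thawing. Progenitors recover better than mature macrophages, and you only spend M-CSF on cells you need.

- Freeze about 10 million cells per ml in 90% FBS with 10% DMSO. Leave the pot at −80°C overnight, then transfer to nitrogen.
- Thaw quickly, spin out the DMSO and grow for seven days in about 20 ng/ml M-CSF, feeding on day 3 or 4.
- Compare each mouse's first thaw with fresh cells for yield, F4/80 and CD11b staining (expect over 90% positive), and your usual assay or LPS-induced TNF.

Test one vial now, before relying on the bank, and replate by live count for experiments. Aliquot and freeze the M-CSF, and keep to one serum lot through March.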